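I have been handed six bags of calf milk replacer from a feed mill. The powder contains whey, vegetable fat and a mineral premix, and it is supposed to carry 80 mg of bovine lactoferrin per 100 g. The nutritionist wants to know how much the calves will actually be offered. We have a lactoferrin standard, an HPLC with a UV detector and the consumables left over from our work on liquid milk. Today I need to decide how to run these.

I'll use heparin cleanup before HPLC, but my first job is to measure spike recovery in this powder. Lactoferrin can cling to the matrix, and calcium hinders its capture. External standards suffer neither loss, so simply reading off the curve could understate the dose.

Plain 0.2 M phosphate at pH 8 often suffices, so I'll begin with two warm extractions. Labs disagree widely on partially hydrolysed formula, for untested reasons, which makes me unwilling to assume anything about replacer.

1. I'll weigh unspiked portions and portions spiked across the expected content.
2. I'll homogenise in buffer, check pH, centrifuge, re-extract the residue and pool.
3. I'll load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl.
4. I'll run a wide-pore C4 column with water and acetonitrile, both containing 0.1% trifluoroacetic acid, reading at 280 nm. Standards of 10–250 µg/mL must give r² of at least 0.995.
5. I'll calculate mg/100 g as C × V × D / (10 × m), using eluate concentration C (µg/mL), eluate volume V (mL), total-to-loaded extract ratio D and sample mass m (g).
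6. I'll calculate percentage recovery as 100 × (spiked − unspiked) / added.

Below 90%, I'll compare spikes added before and after extraction to locate the loss. I'll also switch to fresh phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, adjusted last to pH 6.0, and confirm that standards bind. Heparin capture survives that much urea. The four work best together, and their recovery slips towards pH 8. Being under 100 mg/100 g, I'll keep two or three extractions.

That recipe rests on one lab's dairy work, so I'll repeat the spikes with it. My report will say "heparin-binding lactoferrin", since fresh spikes cannot vouch for protein denatured during drying.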